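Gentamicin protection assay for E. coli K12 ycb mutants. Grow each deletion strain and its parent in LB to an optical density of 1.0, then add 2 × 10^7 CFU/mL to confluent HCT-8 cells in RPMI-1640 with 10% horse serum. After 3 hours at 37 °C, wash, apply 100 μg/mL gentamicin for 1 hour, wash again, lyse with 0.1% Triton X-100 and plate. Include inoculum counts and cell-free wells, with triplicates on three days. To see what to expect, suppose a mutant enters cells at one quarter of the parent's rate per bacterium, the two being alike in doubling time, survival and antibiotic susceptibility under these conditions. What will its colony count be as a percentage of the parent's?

Gentamicin kills extracellular bacteria while largely sparing those inside cells during a one-hour treatment. The colony count therefore depends on how many bacteria were available, their rate of entry, and their survival or multiplication afterwards.

E. coli can double several times during three hours in serum-supplemented medium, so a slower-growing mutant could give fewer colonies without any entry defect. That would require a difference in growth under the assay conditions, and here the doubling times are the same. Both strains start at the same density and growth phase and expand by the same factor, so growth raises both counts and cancels from the ratio. Equal survival and gentamicin susceptibility mean that the later steps also cancel.

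K12 enters epithelial cells inefficiently, so uptake will not appreciably deplete the bacteria in the medium, and counts should remain proportional to entry rate. The inoculum plates confirm equal input, while the cell-free wells check that bacteria surviving outside cells contribute negligibly.

Divide recovered CFU by inoculum CFU for each strain, average the triplicates, and calculate the mutant-to-parent ratio for each of the three days. If the parent gives 4,000 CFU per well, for example, the mutant should give about 1,000, with ordinary plating scatter. The expected mutant count is about 25% of the parent's.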